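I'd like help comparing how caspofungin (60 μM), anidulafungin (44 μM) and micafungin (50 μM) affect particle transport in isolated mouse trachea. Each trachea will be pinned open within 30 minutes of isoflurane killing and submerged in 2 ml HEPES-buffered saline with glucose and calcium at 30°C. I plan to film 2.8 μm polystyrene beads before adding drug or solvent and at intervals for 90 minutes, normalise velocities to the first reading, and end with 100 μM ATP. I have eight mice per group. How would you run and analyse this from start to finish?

In a submerged trachea, much of the mucus is washed away and beads ride the fluid current generated by cilia. Their speed therefore reports ciliary pumping, and it depends on temperature and height above the epithelium. ATP raises intracellular calcium and accelerates beating, showing whether the tissue can still respond.

Your design suits this comparison. Residual isoflurane could slow cilia, but it leaves thin tissue quickly during washing and all groups share the exposure, so it should not distort the result.

Randomise mice to the three drugs and solvent, spreading groups across days. Anidulafungin dissolves poorly in water, so use a DMSO stock, match the final DMSO in every bath and check for precipitate. Pin each trachea without stretching, rinse, and equilibrate for a fixed 20 to 30 minutes at 30°C. Add beads and confirm steady transport towards the larynx before taking your reference reading.

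Add prewarmed drug or solvent identically. Film the same field and focal plane every 2 to 3 minutes for the first 15 minutes, then every 5 to 10, letting mixing currents settle first. At 90 minutes, add ATP and record for another 5 to 10 minutes.

Track beads blind to treatment, using preset rules for stuck or drifting particles. Calculate one mean velocity per trachea per time point, so that n is eight. Plot absolute and normalised velocities, and fit the log ratios to baseline with a mixed model containing treatment, time, their interaction and a random mouse effect. Make the 90-minute area under the curve your primary comparison, with Tukey-adjusted confidence intervals.

Analyse ATP separately, and keep treated tracheas that fail to respond. Slowing with a preserved response suggests functional inhibition, whereas losing both suggests injury, which a viability stain can confirm. Any ranking of the drugs applies to these concentrations in protein-free buffer.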